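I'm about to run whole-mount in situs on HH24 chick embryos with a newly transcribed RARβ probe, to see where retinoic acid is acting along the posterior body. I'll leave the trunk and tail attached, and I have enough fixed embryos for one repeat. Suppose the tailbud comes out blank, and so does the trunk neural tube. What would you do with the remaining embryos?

Troubleshoot the probe and protocol before using them. RARβ normally stains the chick trunk neural tube, so a blank there points to a technical failure. The gene's limitation shows up when the trunk stains well and the late tailbud is faint despite active signalling, and that is when you turn to Crabp2 for the tailbud. Your run would have failed its positive control. Check the probe's integrity, labelling and antisense orientation, then review permeabilisation and the detection reagents. Repeat RARβ with a trusted probe running alongside.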